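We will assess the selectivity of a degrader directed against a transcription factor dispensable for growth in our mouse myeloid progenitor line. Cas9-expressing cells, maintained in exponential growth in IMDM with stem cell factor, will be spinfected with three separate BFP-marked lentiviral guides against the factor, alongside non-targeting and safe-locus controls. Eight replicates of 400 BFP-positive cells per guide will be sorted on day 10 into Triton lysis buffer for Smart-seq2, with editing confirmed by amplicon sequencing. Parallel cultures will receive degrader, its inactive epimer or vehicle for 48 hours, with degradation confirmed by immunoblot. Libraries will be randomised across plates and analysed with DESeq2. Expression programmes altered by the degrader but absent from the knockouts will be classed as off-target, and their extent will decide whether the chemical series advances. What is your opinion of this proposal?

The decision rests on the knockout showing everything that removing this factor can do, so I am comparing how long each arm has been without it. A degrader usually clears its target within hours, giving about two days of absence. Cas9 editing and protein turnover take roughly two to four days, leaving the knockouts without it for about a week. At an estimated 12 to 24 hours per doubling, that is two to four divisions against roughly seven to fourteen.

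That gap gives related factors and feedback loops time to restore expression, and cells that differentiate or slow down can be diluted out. Being dispensable for growth excludes neither process, and sorting for BFP also collects cells that kept a working allele. Could a real response have come and gone by day 10? If so, your rule would call the degrader's intended effects off-target. Allowing for editing and protein decay, the closest match to its two days of absence falls around days 4 to 5. Evidence on such fading is mixed, so it is a risk to test in your cells.

The smallest useful check is to sort from the same infections on days 3, 4 and 5 as well as day 10, with time-matched controls and amplicon sequencing each time. If a signature shared by the guides persists, day 10 is adequate. If it fades while frameshifts decline, I would suspect selection, and if it fades while they hold steady, compensation becomes more likely. Either kind of fading disqualifies day 10 as the reference.

I would add those three harvests, keeping eight replicates of 400 cells per guide, and decide on the series against the earliest reproducible knockout signature.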